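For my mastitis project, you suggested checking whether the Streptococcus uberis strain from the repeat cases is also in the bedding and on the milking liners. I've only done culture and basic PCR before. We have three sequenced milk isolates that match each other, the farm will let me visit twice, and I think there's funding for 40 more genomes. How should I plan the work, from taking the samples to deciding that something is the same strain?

I'd culture widely, screen by PCR and confirm by sequencing. First, ask whoever analysed your three genomes to design primers for two well separated regions rare in other S. uberis, and test them on your isolates and some unrelated ones.

On visit one, take about ten used bedding samples from where udders rest, two of fresh bedding, and milk from the repeat cases. Swab liners before milking and straight after those cows, using neutralising buffer. Chill everything and plate within 24 hours.

Shake 10 g of bedding in 90 ml of saline, and plate tenfold dilutions and the swabs on Edwards agar for 24 to 48 hours at 37°C. Pick 10 to 20 aesculin positive colonies per sample, since mixed strains are normal, and confirm the species by PCR or MALDI because enterococci look similar. Freeze isolates and plate sweeps in glycerol, and screen both. A positive sweep with negative colonies means you should pick more.

Sequence about 20 isolates, mostly those positive for either marker. Include a few PCR negatives, since some members of the strain could have lost a region that your three carry. If one matches, treat the other negatives as unresolved until another method, such as MLST, shows they differ. Save the remaining genomes for a second visit targeting positive sites or gaps.

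Whatever the PCR result, the same sequence type and roughly ten or fewer core SNPs is a reasonable working match, judged against the distances among your three milk isolates. A match won't show the direction of spread, and finding none doesn't clear the bedding.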